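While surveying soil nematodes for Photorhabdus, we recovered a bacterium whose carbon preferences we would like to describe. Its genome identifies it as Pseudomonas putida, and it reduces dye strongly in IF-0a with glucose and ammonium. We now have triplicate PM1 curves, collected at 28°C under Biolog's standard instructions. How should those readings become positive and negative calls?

This isolate is a Pseudomonas that already respires well in IF-0a. Switching to ammonium-free M9, with Casamino Acids for carbon plates or mannose for nitrogen plates, addresses Photorhabdus, which reportedly suffers inhibition in IF-0a and cannot use inorganic nitrogen. That reason is absent, so keep your data.

Each well accumulates background color plus color from substrate-driven respiration. The negative control accumulates only background. Therefore, substrate signal equals the test reading minus the same plate's control at that time. Score respiration as positive wherever this difference stays clearly above zero across replicates.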